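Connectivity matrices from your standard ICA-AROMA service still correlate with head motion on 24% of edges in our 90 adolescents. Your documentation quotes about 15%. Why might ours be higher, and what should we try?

The likeliest reason is that your adolescents move more than the benchmark sample did. ICA-AROMA leaves some widespread motion and breathing signal behind, so 24% needn't mean a failed run. The percentage also rises with sample size: with 90 people, any correlation above about 0.21 passes uncorrected p < 0.05. Check that the 15% used a comparable sample size, threshold and exclusions, and compare median absolute QC-FC too. Less often, poor registration causes misclassification, which overlaying AROMA's masks on a few scans will reveal.

First, recompute QC-FC without participants whose mean framewise displacement exceeds about 0.25 mm. If it falls much further than when you drop the same number at random, a few high movers are driving it. If the gap stays unexplained, part of it may come from AROMA's random start, which can shift QC-FC for a whole cohort. To see how much, repeat processing from the ICA onward with about ten seeds and compare 15% with the mean and range.

Next, try regressing white matter, CSF and global signals, extracted from the AROMA-cleaned data. Global signal regression usually helps most, especially if the motion correlations are mainly positive. It introduces negative connectivity and can increase distance dependence, so report results both ways.

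If that isn't enough, replace AROMA with 36-parameter regression plus censoring at about 0.2 to 0.3 mm, keeping participants with at least four to five clean minutes. Whichever you use, include mean displacement as a group covariate, because motion often tracks age and symptoms in adolescents.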